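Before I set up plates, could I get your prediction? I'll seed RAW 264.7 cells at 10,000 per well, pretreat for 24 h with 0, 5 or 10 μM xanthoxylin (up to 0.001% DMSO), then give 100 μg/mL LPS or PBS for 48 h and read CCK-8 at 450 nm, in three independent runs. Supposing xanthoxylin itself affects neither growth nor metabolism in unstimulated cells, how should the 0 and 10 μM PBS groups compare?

Let me think about what differs between those two groups. CCK-8 measures the reduction of a tetrazolium salt to a soluble orange formazan, so the absorbance reflects how many living cells there are and how metabolically active they are. Both groups start with 10,000 cells, grow for the same 72 hours of treatment and get PBS, so LPS doesn't come into it. And we're supposing that xanthoxylin changes neither growth nor metabolism.

That leaves the solvent, if the zero wells get none. Could DMSO kill some cells or slow them down? It can do that to macrophages, but generally at concentrations approaching 1% or above, and 0.1% is a routine vehicle level. Your maximum is 0.001%, which is one part in 100,000, or about 1 nL in a 100 μL well. That's a hundredth of the routine level and roughly a thousandth of where I'd expect toxicity. Even over three days, I wouldn't expect an effect you could separate from pipetting scatter, so it doesn't alter the prediction whether or not the zero wells are solvent-matched.

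So the two sets of wells should end up with about the same number of equally active cells and make about the same amount of formazan. Subtract the cell-free medium and reagent blank, set the 0 μM PBS mean to 100% within each run, and compare across the three independent runs. As a rough guide, ordinary seeding and handling variation might put an individual run 5 to 10% either side, with no consistent direction.

I'd expect the 0 and 10 μM PBS groups to give essentially the same absorbance at 450 nm, with the 10 μM group at about 100% of control.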